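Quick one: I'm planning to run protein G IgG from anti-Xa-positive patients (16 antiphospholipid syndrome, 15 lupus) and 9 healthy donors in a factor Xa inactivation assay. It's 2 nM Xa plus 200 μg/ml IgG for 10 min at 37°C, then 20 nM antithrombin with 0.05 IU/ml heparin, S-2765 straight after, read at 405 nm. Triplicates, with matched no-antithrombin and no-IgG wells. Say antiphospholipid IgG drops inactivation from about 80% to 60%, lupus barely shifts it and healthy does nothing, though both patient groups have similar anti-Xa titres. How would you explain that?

I start with the yellow colour, which reports p-nitroaniline released by Xa that is still active. Going from 80% to 60% inactivation doubles that residual activity. An IgG that directly altered substrate cleavage, or brought in a contaminating protease, would show up in the matched no-antithrombin wells. Normalising each IgG to its own such wells leaves me with a real slowing of inhibition, roughly 40% in rate if I assume first-order kinetics.

Could I see that without any antibody acting on Xa? These are total IgG preparations, so antibodies against antithrombin could give the same signal, and the no-antithrombin wells would miss them. But 200 μg/ml is about 1.3 μM IgG, and neutralising several nanomolar antithrombin would take roughly a few tenths of a percent of it as blocking antibody, acting quickly and across much of the patient group. Nothing here suggests such a response. Anti-Xa antibodies, by contrast, are known to be present, have only 2 nM target to occupy, and get a ten-minute head start. Antibodies that bind heparin are also conceivable in antiphospholipid syndrome, but they would have to compete with antithrombin's tight binding, so I rank them as a secondary possibility.

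The similar titres don't trouble me. A binding assay adds up antibodies against all accessible parts of Xa, whereas protection requires binding to particular surfaces, tightly enough to persist in solution. An antibody can obstruct a large protein such as antithrombin while still admitting a small peptide such as S-2765.

My explanation would be that the groups differ in epitope specificity, and possibly avidity. Antiphospholipid IgG probably binds at or near Xa's antithrombin-contact or heparin-binding surfaces and shields it from inactivation, while lupus IgG binds mostly elsewhere or more weakly. That is a plausible prothrombotic mechanism, although this assay alone would not locate the epitope or establish the effect in plasma.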